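Calipers are meant to tell you how large a tumor is. In a mouse's cheek, however, they close on muscle as well, and can report a respectable volume where there is hardly any tumor. Repeating the reading repeats the bias, whereas imaging can separate growth from normal tissue.

Similarly, the assembly of non-infectious virus-like particles is often scored by how much structural protein spins down from culture fluid. A mutant that builds no recognisable particles can score well, probably because clumped protein sediments on scraps of membrane. Both measurements credit one component with everything collected.

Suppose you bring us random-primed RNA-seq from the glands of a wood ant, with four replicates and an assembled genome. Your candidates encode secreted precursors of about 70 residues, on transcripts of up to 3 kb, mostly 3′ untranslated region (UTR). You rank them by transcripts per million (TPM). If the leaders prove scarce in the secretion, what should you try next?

Your ranking also rests on a total, and totals flatter a minor component most. The coding sequence (CDS) is your tumor or particle, and the UTR is the material measured along with it. Some ant peptide genes have far deeper coverage in the UTR than in the CDS, for unknown reasons, so whole-transcript TPM can promote a peptide that is barely made. More replicates would preserve that error.

Unlike the caliper user, you need no new instrument, because reads carry their positions. We recommend aligning them with a splice-aware aligner, checking the CDS boundaries, and counting only from start to stop codon. Divide aligned bases by CDS length, scale to a million across all coding genes, and rank on the replicate mean. If UTR reads misled you, the disappointing leaders should drop. Before choosing replacements, view each one's coverage and confirm that reads span the mature peptide.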